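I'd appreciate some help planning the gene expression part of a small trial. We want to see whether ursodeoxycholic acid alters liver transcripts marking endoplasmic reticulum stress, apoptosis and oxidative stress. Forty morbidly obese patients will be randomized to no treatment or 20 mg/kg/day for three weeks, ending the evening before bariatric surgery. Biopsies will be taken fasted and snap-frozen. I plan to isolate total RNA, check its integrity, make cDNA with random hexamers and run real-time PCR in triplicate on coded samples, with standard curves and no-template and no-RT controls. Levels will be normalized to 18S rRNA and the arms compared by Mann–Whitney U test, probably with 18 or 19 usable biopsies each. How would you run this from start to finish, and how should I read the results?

Normalization would mislead if ursodeoxycholic acid shifted 18S itself. However, ribosomal RNA makes up roughly 80% of total RNA, so with equal input its share has little room to move. A false twofold change would require 18S to halve or double, which is implausible here. Its abundance matters more practically: it may amplify roughly 10 to 20 cycles before the targets, so its cDNA needs extra dilution to fall within the standard curve.

The overnight gap after dosing is also unlikely to erase an effect. It lasts roughly 12 hours, whereas the enriched bile acid pool turns over across several days.

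The plan can proceed as written. Take biopsies from the same site early in surgery and freeze within minutes. Use DNase-treated RNA with integrity scores of about 7 or above, reverse-transcribe equal amounts, and mix arms across batches. Dilute cDNA roughly a thousandfold for 18S, accept efficiencies of 90 to 110%, and confirm similar raw 18S values between arms. Average triplicates into one ratio per patient, apply Mann–Whitney, and report fold changes with intervals. These numbers can detect differences of roughly one standard deviation, so null results leave smaller effects open. Concordant shifts within a pathway indicate altered expression, while claims about actual apoptosis or oxidative damage need protein or histological evidence.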